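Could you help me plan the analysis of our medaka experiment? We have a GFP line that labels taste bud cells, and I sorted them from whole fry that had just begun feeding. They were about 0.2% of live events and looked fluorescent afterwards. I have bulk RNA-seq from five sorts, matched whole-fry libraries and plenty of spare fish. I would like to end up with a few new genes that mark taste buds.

A list taken straight from the top could describe the pancreas. Feeding fry have working digestive organs, whose cells may sort and look positive through autofluorescence or weak reporter activity. If they supplied 4% of sorted RNA and 0.2% of reference RNA, their abundant, exclusive transcripts would approach twentyfold enrichment. Modest taste transcripts, damped by the pseudocount, could score lower. This risk is known from zebrafish, so check whether it applies to your medaka.

Start by assigning each leading gene to a tissue. Treat a cluster of digestive products as suspect, along with anything rising and falling with it across your five sorts.

Next, locate established taste-restricted genes and draw candidates from the whole range down to them, however deep that is. Test these by in situ hybridization in intact fry, allowing for many failures. qPCR on the same RNA cannot reveal which cells contributed it.

Before collecting more, divide the positive-event rate of nontransgenic siblings by that of transgenics to estimate the autofluorescent share, and narrow the gate if it is appreciable. Also image the viscera for GFP. If enzyme transcripts remain enriched in a pilot sort, dissect the viscera away.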